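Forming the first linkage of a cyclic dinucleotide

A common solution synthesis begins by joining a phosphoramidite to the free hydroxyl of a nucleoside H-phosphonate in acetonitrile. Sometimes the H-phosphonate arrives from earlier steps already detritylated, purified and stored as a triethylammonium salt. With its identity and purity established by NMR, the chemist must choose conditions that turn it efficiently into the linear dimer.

The acid and pyridine treatment normally used for detritylation should be retained by default, because it can also improve solubility. An isolated salt may hardly dissolve in acetonitrile, and extra or different activator leaves that obstacle in place.

After confirming that the protecting groups withstand acid, dissolve the salt in dichloromethane (12 mL/mmol). Stir for 10 minutes with water (10 equivalents) and 6% dichloroacetic acid in dichloromethane (12 mL/mmol). Add pyridine (18 equivalents), concentrate, and dry by three co-evaporations with anhydrous acetonitrile. Purification could restore the triethylammonium form or remove pyridinium dichloroacetate, the likely activator, so the residue is used crude.

Once it has dissolved in dry acetonitrile at about 0.4 M, add amidite solution (1.3 equivalents), diluting the H-phosphonate to about 0.1 M. Allow 10 minutes at room temperature with no further activator, then oxidize with tert-butyl hydroperoxide (3 equivalents, 30 minutes).

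Support for this practice is limited and qualitative. A salt freely soluble at 0.1 M may need only an ordinary activator, which a small test of both routes can establish.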